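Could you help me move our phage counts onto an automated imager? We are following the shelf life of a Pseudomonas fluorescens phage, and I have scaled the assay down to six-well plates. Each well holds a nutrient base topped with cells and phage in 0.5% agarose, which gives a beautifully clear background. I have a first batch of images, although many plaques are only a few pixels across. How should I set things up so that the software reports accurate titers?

The detail that stands out is your 0.5% agarose. Software can only count plaques that grow enough to show, and a firm gel probably holds phage too close to where they started. Even agar at 0.5-0.75% can leave titers severalfold low. Simply diluting the agarose may not solve this, because at matching low percentages it can yield fewer plaques than agar, with half the width or less. Settle the gel before you tune the detector.

First, make 0.3% bacteriological agar (3 g per liter of broth) your leading candidate, over a 1.5% agar base. Bracket it with 0.2% and 0.5% agar. Should your phage have a genome above 200 kb, add roughly 0.15% agarose, which can help with jumbo phages.

Second, feed every condition from one dilution series, using duplicate wells, and perform the whole exercise three times independently. Match cell density, top-layer volume and incubation throughout. The starting recipe rests on limited evidence with 10 mL overlays, so test it at the depth you will really use in your wells.

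Third, give the plates 30 minutes on a level surface near 20 °C, with extra time for 0.2%. Keep the lids uppermost during incubation if the gel might shift.

Fourth, image with a ruler in view, measure well-separated plaques, and check the automatic counts by eye. Divide each count by the product of milliliters plated and dilution, such as 10⁻⁶, to obtain PFU/mL.

Fifth, and most importantly, plot log titer against agar percentage and find where it flattens as the gel softens. That is the best recovery your setup offers, although some infectious particles may still escape detection.

Finally, pick the softest gel in that flat region that sets consistently without letting plaques merge. In small wells, 0.2% may require very few plaques, so 0.3% is likely to be more practical. Use that recipe at every storage time, since a change of overlay could masquerade as a change in survival.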